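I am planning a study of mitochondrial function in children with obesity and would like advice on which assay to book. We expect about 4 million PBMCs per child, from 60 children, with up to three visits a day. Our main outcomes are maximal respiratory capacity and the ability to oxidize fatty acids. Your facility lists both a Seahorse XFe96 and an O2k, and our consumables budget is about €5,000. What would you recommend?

I would book the O2k. It measures fatty acid oxidation capacity and maximal respiration in the same permeabilized sample, and suits fresh samples arriving a few at a time. Reagents should fit comfortably within €5,000.

- Ask for 0.5 mL chambers, which allow duplicates of about 2 million cells. With standard 2 mL chambers, put all 4 million in one, because the fatty acid signal is small.
- In MiR05 at 37 °C, record routine respiration, then add digitonin, ADP, 0.1 mM malate, palmitoylcarnitine and cytochrome c. The rise above malate alone estimates fatty acid oxidation. Follow with 2 mM malate, pyruvate, glutamate, succinate, titrated uncoupler, rotenone and antimycin A.
- Allow about two hours per run including cleaning, and stagger visits to keep processing delays similar.

The Seahorse is better if yields fall well below 4 million, or if you want intact cell responses and glycolysis. At 200,000 to 300,000 cells per well you would have plenty of replicates. However, you would need 20 to 60 plates, which could strain your budget, and fatty acid responses in resting PBMCs are often small.

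Before recruiting, pilot five adult samples at your expected yield to confirm that the fatty acid signal is repeatable. Also compare maximal respiration with and without the fatty acid, since octanoylcarnitine can lower uncoupled flux in PBMCs and palmitoylcarnitine needs its own check. If the maximum is lower with it, give each outcome its own 0.5 mL chamber and measure the maximum without fatty acid. Standardize fasting and include a slow wash to remove platelets, which also consume oxygen.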